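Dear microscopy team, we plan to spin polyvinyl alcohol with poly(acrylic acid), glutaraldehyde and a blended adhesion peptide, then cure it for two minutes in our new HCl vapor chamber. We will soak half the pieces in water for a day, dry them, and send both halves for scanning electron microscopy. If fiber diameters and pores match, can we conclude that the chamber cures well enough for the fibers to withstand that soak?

Yes, provided that the pieces represent the whole chamber. I did pause over soaking a material with an untethered additive, since liquid can draw out a weakly held ingredient and leave the structure looking untouched. In these membranes, a first soak in water leaches the peptide and removes its benefit to cell attachment.

That may well happen to your pieces. However, you are asking whether the fibers survive, and we will see that directly. Poorly cured fibers dissolve or fuse in water. If yours remain distinct, with open pores, they have withstood the soak whether or not the peptide stayed.

Go ahead with water as planned. Take pieces from the center and edges of the chamber, and we will image several fields of each at matching magnification.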